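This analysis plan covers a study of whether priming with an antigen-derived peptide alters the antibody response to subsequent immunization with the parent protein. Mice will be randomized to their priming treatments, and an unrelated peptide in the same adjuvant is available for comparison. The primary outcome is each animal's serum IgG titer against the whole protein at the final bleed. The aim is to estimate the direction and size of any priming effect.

An unrelated peptide is not necessarily inert, and it can reduce a later antibody response to roughly a third even without homology or detectable immunogenicity after priming. A comparison between peptides alone therefore cannot establish benefit. The study will include concurrent adjuvant-only and buffer groups, with identical protein immunizations throughout.

Titers will be log10-transformed and analyzed by ANOVA. Three contrasts will be reported with Tukey intervals and expressed as 10^difference. Test minus adjuvant measures enhancement, adjuvant minus unrelated peptide measures control suppression, and test minus unrelated peptide is their sum.

Enhancement will be declared only when the test group exceeds both the adjuvant-only and unrelated peptide groups. A test group near adjuvant alone, with the unrelated group lower, will be reported as suppression by the control. Intervals too broad to separate these outcomes will be reported as inconclusive.

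Terminal samples will be assayed for responses to each priming peptide and for antigen-specific cytokines. Because control suppression is sparsely documented, its size will be estimated directly, and no fixed adjustment will be applied.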